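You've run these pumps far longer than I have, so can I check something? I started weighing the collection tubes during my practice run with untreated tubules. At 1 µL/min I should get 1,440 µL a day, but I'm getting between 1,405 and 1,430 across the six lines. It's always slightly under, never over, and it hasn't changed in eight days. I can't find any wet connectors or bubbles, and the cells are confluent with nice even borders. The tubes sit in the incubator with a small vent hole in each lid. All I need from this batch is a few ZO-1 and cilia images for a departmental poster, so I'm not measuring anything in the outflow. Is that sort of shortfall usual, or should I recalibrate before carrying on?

That shortfall is usual, and I'd carry on without recalibrating. You're only about 0.7 to 2.4% under, and losing 10 to 35 µL a day is consistent with evaporation from vented tubes, even in a humidified incubator. That would also explain why it's always under and never over. Even if it all came from the pump, such a small change in shear wouldn't affect your ZO-1 or cilia images.

With steady flow for eight days and confluent cells, you can go ahead and stain. Rinse gently with warm PBS containing calcium and magnesium, and add the fixative promptly, which helps keep the junctions crisp. Take z-stacks up through the apical surface, as the cilia sit above the ZO-1 plane and are easy to miss in a single image.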